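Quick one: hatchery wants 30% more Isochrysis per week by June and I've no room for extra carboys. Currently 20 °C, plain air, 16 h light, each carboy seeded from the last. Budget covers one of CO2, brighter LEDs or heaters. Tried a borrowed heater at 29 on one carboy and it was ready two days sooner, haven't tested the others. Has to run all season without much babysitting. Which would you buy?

I'd buy CO2. Dense carboys on plain air are usually carbon limited, so 30% more is realistic. First check pH in a dense carboy late in the light period: above about 8.7 supports CO2, while below 8.4 points to LEDs instead.

- Bleed about 1% CO2 into the shared air line, aiming for pH 7.8 to 8.2. Put a solenoid on the light timer and secure the cylinder somewhere ventilated.
- Don't bank on the 29 °C result. That's near the upper limit for many strains, and one fast batch can hide heat stress and bacteria that build up with serial seeding. If you do heat, use 24 to 25 °C and keep seed cultures at 20 °C.
- Confirm the gain with cell counts over three or four successive carboys before June.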